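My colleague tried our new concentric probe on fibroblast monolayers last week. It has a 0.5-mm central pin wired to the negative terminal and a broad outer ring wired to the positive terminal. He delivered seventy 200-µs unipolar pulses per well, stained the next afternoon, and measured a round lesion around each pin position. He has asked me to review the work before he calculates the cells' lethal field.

The natural first move is to look up each lesion radius on the probe's calculated field profile. However, his pin is a thin cathode, and these long pulses can insulate it with bubbles, making that profile unreliable. A round outline also cannot exclude overnight detachment and repopulation, which can draw the border inward evenly and exaggerate the threshold.

I recommend swapping the leads so that the broad ring becomes the cathode and the pin becomes the anode. He should treat fresh, well-buffered cultures and apply propidium two to four hours later. After simulating the actual probe, well, and fill depth at 1 V, he can calculate V × e(r). Here V is his voltage, r is the lesion radius from the pin center, and e is the field per volt 5 µm above the base.

Outcomes elsewhere have been inconsistent, and this probe needs its own verification. He should watch for bubbles at maximum output, compare staining times across the first day, monitor heating, and confirm the threshold at another voltage.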